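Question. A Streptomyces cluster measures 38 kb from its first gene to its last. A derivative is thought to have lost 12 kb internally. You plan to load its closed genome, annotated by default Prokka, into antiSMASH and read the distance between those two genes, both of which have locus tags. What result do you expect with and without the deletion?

Model answer. A loss is being judged from filtered output, and strict filters can make real things disappear, much as purity thresholds reject root DNA that would work in PCR. Prokka omits coding sequences that overlap predicted RNAs, so comparisons of gene content are better begun from unannotated assemblies.

Such an omission could well occur inside this cluster. To mislead, though, it must affect the quantity being read. Dropping an annotation removes no nucleotides and shifts no coordinates, and both landmarks are already annotated.

Use the Prokka file and subtract the coordinates as planned. Expect about 26 kb if the deletion is real, and 38 kb if the cluster is unchanged.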